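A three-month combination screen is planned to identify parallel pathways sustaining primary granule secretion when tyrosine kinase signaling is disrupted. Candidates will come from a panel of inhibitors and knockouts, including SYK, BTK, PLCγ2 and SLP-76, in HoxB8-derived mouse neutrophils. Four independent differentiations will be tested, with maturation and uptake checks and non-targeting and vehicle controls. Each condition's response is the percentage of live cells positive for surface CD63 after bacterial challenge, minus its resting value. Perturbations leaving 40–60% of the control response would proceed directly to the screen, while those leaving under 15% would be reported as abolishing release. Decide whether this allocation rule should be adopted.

Four independent differentiations address variation between cultures, and the maturation checks should reveal knockouts that merely fail to become neutrophils. Uptake checks cover the possibility that a perturbation prevents ingestion of bacteria, while non-targeting and vehicle controls account for editing and solvent effects. CD63 is also an appropriate marker of primary granule fusion. The difficulty lies in treating the percentage of positive cells as the amount secreted.

That percentage counts cells crossing a gate, however far they cross it. If control cells lie well above the gate, a perturbation could remove most secretion from every cell and still leave half of them positive. It would enter the screen as a condition with substantial residual release, although little remains for a parallel pathway to explain. Conversely, if control cells lie just above the gate, a moderate reduction could push nearly all of them below it, and continuing secretion would be reported as abolished. Subtracting the resting percentage corrects neither distortion, and replication would simply reproduce them.

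The rule could work if secretion were essentially all or none, with responding cells releasing the same amount under every perturbation. Nothing stated establishes that, and disrupting SYK or PLCγ2 could plausibly change both how many cells respond and how strongly. Fluorescence intensity would help show this, but surface CD63 also depends on granule content and membrane retrieval. With three months of work and a claim of abolished release depending on the categories, a short direct measurement is justified.

Do not adopt the rule as written. First measure supernatant myeloperoxidase across the panel in the planned differentiations, expressed as a fraction of total content with resting release subtracted, using the existing viability readings to recognize leakage from dead cells. If it places the perturbations in the same bands as CD63 positivity, proceed with the rule and the convenient flow readout. If it disagrees, allocate candidates and run the screen by myeloperoxidase release, describing responses under 15% as strongly reduced unless they are indistinguishable from background.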